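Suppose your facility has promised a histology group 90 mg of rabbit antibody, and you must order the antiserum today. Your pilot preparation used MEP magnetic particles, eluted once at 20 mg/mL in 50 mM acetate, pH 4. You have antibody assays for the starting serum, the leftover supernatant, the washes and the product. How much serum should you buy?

Most of you would divide 90 mg by the pilot yield per millilitre, perhaps after trying a more acidic eluent. You could end up buying about four times too much. In a suspension this dense, weak acetate may release less than a fifth of what binds, and going below pH 4 may achieve little.

So settle the elution first. Stay at pH 4, raise total acetate to 0.5 M, and mix for ten minutes. Expect roughly three quarters to come off, with lower purity. Hold the particles at 20 mg/mL when you scale up, because tripling that concentration can drop release to about half.

Not every lab sees the same behaviour, so try 0.05–1 M on portions of your loaded particles. Assay antibody specifically, look for albumin on a gel, and take the weakest buffer that delivers enough.

Now do your arithmetic. Bound antibody is feed minus unbound minus washes, and release is eluted divided by bound. Your serum volume is 90 mg divided by the product of release and milligrams bound per millilitre of serum.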